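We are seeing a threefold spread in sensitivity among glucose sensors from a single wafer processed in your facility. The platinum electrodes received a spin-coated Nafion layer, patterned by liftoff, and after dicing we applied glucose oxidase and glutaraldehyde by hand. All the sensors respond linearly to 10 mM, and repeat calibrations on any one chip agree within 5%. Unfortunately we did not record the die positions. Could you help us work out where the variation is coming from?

My best bet is the hand-applied enzyme layer. Drop volume, spreading and crosslinking all affect both the active enzyme loading and the diffusion barrier, and the mixture changes as it stands. Your 5% repeatability points to fixed differences between chips. Nafion thickness comes next, followed by differences in active platinum area from resist residue.

To separate these, calibrate three high and three low responders with hydrogen peroxide, say 10 to 100 µM in PBS at your usual potential. Similar peroxide slopes implicate the enzyme. If the slopes track glucose sensitivity, the cause is transport or electrode area. Repeat on spare chips without enzyme: a tight spread there points back to enzyme layer thickness, while a wide one calls for Nafion profilometry. Uniform thickness would leave the platinum surface, best addressed with an oxygen descum before coating. None of this needs die positions.

Next time, dispense a fixed volume, around 0.5 to 1 µL for a millimetre-scale electrode, into a silicone well. Try 10 mg/mL each of enzyme and BSA, then crosslink all chips together in glutaraldehyde vapour for a fixed 15 to 30 minutes in a hood. Record coating order and die position.

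Your existing sensors remain usable with individual calibration.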